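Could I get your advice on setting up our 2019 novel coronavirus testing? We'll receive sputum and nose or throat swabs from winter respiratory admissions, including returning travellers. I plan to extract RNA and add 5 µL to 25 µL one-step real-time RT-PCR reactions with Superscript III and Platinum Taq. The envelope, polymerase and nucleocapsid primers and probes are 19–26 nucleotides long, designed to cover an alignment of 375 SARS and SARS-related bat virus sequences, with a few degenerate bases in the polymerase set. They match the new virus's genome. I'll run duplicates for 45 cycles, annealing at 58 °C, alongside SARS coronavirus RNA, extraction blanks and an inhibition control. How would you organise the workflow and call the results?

I'd screen everything with the envelope assay, confirm reactive samples with the polymerase assay, and keep nucleocapsid for resolving disagreements. With valid controls, two positive targets mean detected, and a flat screen means not detected. A single target or discordant duplicates need re-extraction, followed by an inconclusive report and a new specimen if still unresolved.

My first thought is whether such broad primers could pick up ordinary winter coronaviruses. But that breadth lies within the SARS-related group. 229E, NL63, OC43 and HKU1 are far more distant, and signal requires both primers and the probe to bind. A few degenerate bases won't bridge that gap. The original SARS virus would react, which is why your control works, but neither it nor the bat viruses are circulating in people. So a confirmed positive in your patients means the new virus.

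For the workflow, I'd move one way through separate master mix, extraction and amplification areas. Open and lyse specimens in a safety cabinet, liquefy sputum before extraction, carry blanks through every batch, and add the SARS RNA last. Accept a run when the blanks are flat and that control gives its expected Ct, and look at curve shapes before calling anything. A negative with a failed inhibition control is invalid, so dilute or re-extract it.

Phone positives to the ward and public health. If a strongly suspected patient tests negative, resample, preferably from the lower airway.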